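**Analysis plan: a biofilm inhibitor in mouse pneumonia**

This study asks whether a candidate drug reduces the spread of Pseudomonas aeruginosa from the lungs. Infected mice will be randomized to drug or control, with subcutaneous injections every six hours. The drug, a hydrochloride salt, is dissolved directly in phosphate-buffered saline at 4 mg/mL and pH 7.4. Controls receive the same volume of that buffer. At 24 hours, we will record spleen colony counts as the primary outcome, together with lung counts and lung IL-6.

The treatment effect will be estimated by direct comparison of the two arms.

That comparison can understate efficacy when the carrier itself treats the disease. DMSO and PEG400 are a particular concern because they can inhibit this organism and dampen inflammation, leaving less room for a drug to help. Here the compound is dissolved in buffered saline alone. The vehicle control is already a saline control, and both arms receive the same fluid and handling. No reformulation, vehicle pilot or third arm is required.

The analysis will proceed as follows.

1. Before enrollment, we will set the number per arm to approximately 16s²/Δ², rounded up, for 80% power at a two-sided 5% level. Here s is the expected standard deviation of log10 spleen counts and Δ is the smallest worthwhile difference. We will confirm the number with a t-based calculation.
2. Staff who plate tissues and run assays will be blinded to allocation.
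3. Colony-forming units per gram will equal colonies multiplied by the dilution factor and homogenate volume, divided by plated volume and tissue mass. These values will be log10-transformed.
4. Samples without colonies will be entered at the detection limit and flagged. If they are common, a censored regression will replace the test below.
5. We will subtract the control mean from the drug mean and report the difference with a Welch t-test and 95% confidence interval. A difference of −1 represents a tenfold lower geometric mean burden.
6. Lung counts and log-transformed IL-6 will be compared in the same way, with Holm correction across these two outcomes.
7. Deaths and early humane endpoints will be reported by arm, with a sensitivity analysis ranking them as the worst outcomes.

The resulting difference will be interpreted as the drug's effect at this dose and schedule.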